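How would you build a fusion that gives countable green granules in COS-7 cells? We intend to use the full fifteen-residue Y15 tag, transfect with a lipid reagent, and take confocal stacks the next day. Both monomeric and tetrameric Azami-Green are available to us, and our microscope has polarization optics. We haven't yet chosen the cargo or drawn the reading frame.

People often fear that so small a tag is too short to assemble, but that trouble belongs to trimmed versions, and you are keeping all fifteen residues.

Both open choices concern the tag's surroundings. Where an assembly module sits can affect whether molecules gather, and what it carries can affect whether the gatherings grow large enough to see.

You could therefore get smooth green cells in two ways. Y15 works poorly as the very end of an sfGFP fusion, for reasons unknown, and might do so on Azami-Green. And tagged monomeric Azami-Green looks diffuse even when clustered, probably because it cannot cross-link fibrils. Either could persuade you to abandon a usable tag.

Choose the tetramer, and build start, Y15, short glycine linker, Azami-Green, stop. The fallback is Azami-Green, linker, Y15, HA, stop. Since the placement evidence is narrow, compare both with a version lacking the HA tail, at matched expression. Measure anisotropy against untagged protein, reading a diffuse signal with low anisotropy as probable small clusters. If it is diffuse with no drop, check tag position and expression first.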